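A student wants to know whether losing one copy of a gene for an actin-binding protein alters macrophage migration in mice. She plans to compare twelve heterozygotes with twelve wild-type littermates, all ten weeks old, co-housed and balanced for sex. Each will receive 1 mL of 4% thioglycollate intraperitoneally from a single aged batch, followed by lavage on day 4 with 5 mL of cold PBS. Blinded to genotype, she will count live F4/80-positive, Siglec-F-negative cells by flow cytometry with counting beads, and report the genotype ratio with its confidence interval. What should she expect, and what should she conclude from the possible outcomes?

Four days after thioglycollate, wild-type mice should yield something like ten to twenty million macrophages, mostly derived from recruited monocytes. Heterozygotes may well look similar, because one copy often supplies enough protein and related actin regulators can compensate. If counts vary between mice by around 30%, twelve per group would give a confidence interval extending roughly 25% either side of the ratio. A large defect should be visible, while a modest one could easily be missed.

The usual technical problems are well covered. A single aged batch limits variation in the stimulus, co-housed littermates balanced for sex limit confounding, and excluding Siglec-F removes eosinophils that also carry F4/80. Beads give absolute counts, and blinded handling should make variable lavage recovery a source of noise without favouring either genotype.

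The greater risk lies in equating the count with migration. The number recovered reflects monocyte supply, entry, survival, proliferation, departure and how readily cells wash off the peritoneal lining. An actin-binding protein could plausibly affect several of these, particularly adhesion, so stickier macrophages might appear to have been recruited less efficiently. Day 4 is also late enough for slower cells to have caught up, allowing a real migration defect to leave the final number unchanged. A first test is useful if a negative result lets her stop, so would this one? Macrophages use actin both to reach the cavity and to leave it. Fewer arrivals could be offset by fewer departures, leaving a normal total in a mouse whose cells move poorly. That is only a possibility, but no number of animals would let this count exclude it.

She should therefore plan direct measurements from the outset, regardless of the day 4 ratio. Transwell assays on the lavaged macrophages, with and without chemoattractant, would test movement from equal starting numbers. Following labelled cells from the cavity to the draining lymph nodes over a short interval would test departure in the animal. If both are reduced, she has evidence of impaired migration even when accumulation matches. If both intervals exclude a meaningful difference, she can call migration normal under these conditions. Wide intervals or disagreement leave the question open, and the original count should be reported only as accumulation.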